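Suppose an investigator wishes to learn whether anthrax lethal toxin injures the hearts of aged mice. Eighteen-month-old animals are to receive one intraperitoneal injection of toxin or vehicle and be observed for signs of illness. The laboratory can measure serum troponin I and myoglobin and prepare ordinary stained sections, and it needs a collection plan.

Cardiac markers can rise and subside before a mouse looks ill. In some mice given this toxin, they are high from about 6–10 h to 36 h, yet can be normal during sickness despite heart damage. Ordinary sections may also miss the injury. Because the late decline varies between laboratories, check its timing in a few aged animals first, sampling sooner if they sicken early. For this experiment, bleed treated and control mice at about 24 and 48 h, however well they appear, and add 6–8 h if possible.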